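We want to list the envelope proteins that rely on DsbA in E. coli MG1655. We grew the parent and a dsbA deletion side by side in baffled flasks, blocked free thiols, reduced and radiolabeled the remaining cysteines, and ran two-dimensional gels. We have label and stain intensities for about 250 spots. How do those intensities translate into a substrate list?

First regrow both strains in completely filled, sealed screw-cap tubes, alongside an aerated pair. The reason follows from how a spot gets its label.

Label marks cysteines that were oxidized at harvest, whatever oxidized them. In shaken cultures, some proteins form disulfides without DsbA, probably through air oxidation. Call that rate constant k and the growth rate μ. For a stable protein made in reduced form, the reduced fraction f obeys:

df/dt = μ(1 − f) − kf

At steady state, f = μ/(μ + k) = h/(h + T), where h is the oxidation half-time and T is the doubling time. If the parent is fully oxidized, the parent-to-mutant label ratio is 1/(1 − f), or 1 + h/T. A five-minute half-time with hourly doubling gives only about 1.08, so a real substrate looks unchanged, however well the flasks are matched. Limiting oxygen lengthens h and widens the gap.

1. Fill 15 mL tubes with MOPS-glucose medium and inoculate thinly, so most protein is made after oxygen falls. OD600 0.01–0.02 without shaking is a reasonable but untested start.
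2. Grow at 37 °C, following density in spare tubes. Harvest at OD600 0.4, or sooner if growth levels off.
3. Immediately after opening, add 1.8 mL of culture to 200 µL of ice-cold 100% (w/v) trichloroacetic acid. Leave it on ice for at least 20 minutes.
4. Block, reduce, label and separate as before.
5. Normalize label and stain to EF-Tu, GapA, AhpC and GroEL, because total label itself falls in the mutant.
6. Divide the parent's label-to-protein ratio by the mutant's within each oxygen condition. Shortlist reproducible differences of at least 1.5-fold, checking envelope localization and conserved cysteine pairs. Inspect vanished spots, which may be degraded substrates.

Evidence for the oxygen effect is limited, so confirm that OmpA loses much more label in the sealed mutant. If it does not, suspect trapped air, medium oxidants or handling. Dependence in sealed tubes does not establish dependence in air.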